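## Late reopening can exceed permanent occlusion

In hypertensive rats, reopening the middle cerebral artery at 6 hours gives 24-hour infarcts about 1.5 times as large as permanent occlusion does, with more swelling. Release at 2 to 4 hours roughly matches permanent occlusion, so the early plateau gives no warning. Treating the permanent volume as a ceiling can therefore make a harmless drug look toxic.

Results differ between labs, so check the overshoot in your own model. Until then, allow for it and judge drugs against vehicle animals reopened at the same time.

The likely reason is that returning blood leaks through a damaged blood-brain barrier, increasing edema and extending the injury. However, incompletely corrected swelling or faster lesion maturation could also enlarge the measured infarct without greater final tissue loss.

## How far it holds

This applies to adult male spontaneously hypertensive rats with a snare ligature, assessed by TTC staining at 24 hours. For release at 4 hours or earlier, the permanent volume remains a reasonable ceiling in this model. Check before relying on either pattern in other strains, in females or with other occlusion methods, and pilot other release times beyond 4 hours. In clot models, vehicle animals generally stay occluded, so any harm from late reflow could be mistaken for thrombolytic toxicity.

## Check your own model

If you plan late reopening, randomize rats to 6-hour release or permanent occlusion with a sham release, and measure infarct volume and swelling blind at 24 hours. If release gives larger infarcts, add an endpoint at 7 days or later before claiming extra tissue loss; if it does not despite confirmed reflow, stop planning for an overshoot.

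## Run the experiment

Confirm reflow visually, and assess every group at the same time after occlusion onset. Match anesthesia and feeding, and measure glucose before release, because it rises when fasted rats eat between surgeries.

A workable measure of infarct volume is the sum across slices of (contralateral hemisphere area − surviving ipsilateral area) × slice thickness. Do not expect this edema correction to remove the overshoot. Report swelling separately as the contralateral to ipsilateral hemisphere ratio, which falls below 1 with edema.

For 6-hour release, start with 1.5 times your own permanent volume and a standard deviation of 40 to 45 mm³, then update both from your pilot. For 80 percent power at a two-sided 5 percent level, each group needs about 16 × (SD / difference)² + 1 animals before exclusions.

By default, include both a permanent group and a vehicle group reopened at the same time as the treated animals, and judge the drug against the reopened group.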